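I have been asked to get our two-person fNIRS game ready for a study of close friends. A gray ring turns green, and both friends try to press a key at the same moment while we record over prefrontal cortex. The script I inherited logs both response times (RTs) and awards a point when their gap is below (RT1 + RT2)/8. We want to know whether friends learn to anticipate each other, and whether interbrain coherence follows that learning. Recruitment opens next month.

What is the laziest way to earn a point? I would just react to the ring. If two people independently average 300 ms with a standard deviation of 40 ms, they land inside the 75 ms margin about four times in five. I would be calling that anticipation, so I need to make racing costly.

I will measure RTs in seconds from the color change. Below 1.6 s, I will compute A = (exp(RT) − 1)/2.5, and otherwise A = RT. A point requires |RT1 − RT2| < (A1 + A2)/8. The pieces almost meet, so nobody should feel a cutoff. The gap must stay raw, since compressing it too would undo the penalty.

The friends need room to deliberate, so I will allow 5 s of planning and a 6 s timeout, and deduct points for premature or missing presses. I will say, "Press at the same moment as your partner. Before each round, consider how quickly you will respond. The task is harder if you respond fast." The formula and breakpoint stay with me.

My imaginary racers would still win nearly half their rounds. I should therefore pilot with some pairs racing and others coordinating. If racing does as well, I will tighten the fast margins while keeping the curve nearly continuous.

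Waiting also buys a generous margin, so I will plot RT distributions and raw gaps beside the wins. Real friends should beat artificial pairs assembled from separate sessions, and I will subtract those pairs' coherence to reduce shared task effects. Because longer trials shift the task frequency, I will pick the band from the spectrum averaged over all conditions. I will also examine runs separately, expecting performance to change.

Support for this penalty is thin, results across labs are mixed, and it has not been shown to raise coherence. My pilot has to show that it works here.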